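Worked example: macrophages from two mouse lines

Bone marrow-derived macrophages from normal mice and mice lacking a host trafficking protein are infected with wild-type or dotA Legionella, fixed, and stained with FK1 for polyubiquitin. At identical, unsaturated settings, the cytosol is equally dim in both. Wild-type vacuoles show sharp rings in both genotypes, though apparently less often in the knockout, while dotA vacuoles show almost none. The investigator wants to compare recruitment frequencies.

Count the rings in the intact cells. Such counts become misleading when antibody bound to cytosolic polyubiquitin is bright enough to conceal a vacuole's rim. Here both genotypes have dim cytosol, and each shows a clear difference between wild-type bacteria and the translocation-defective dotA control.

Locate vacuoles using bacterial and membrane markers, without consulting the ubiquitin channel. Set the positive threshold from dotA vacuoles, score at least 100 vacuoles per replicate, and compare percentages across independent infections. Expect roughly 65–80% of wild-type vacuoles to be positive in normal macrophages. A reproducibly lower value in the knockout can be reported as reduced recruitment at that time point.

Intact scoring usually serves for U937 cells too, but findings on masking there are mixed, and the matter is unresolved in Drosophila Kc167. Repeat the control check whenever the host changes. Staining vacuoles isolated from a postnuclear supernatant becomes necessary when bright cytosol obscures the positive control. This experiment can proceed without it.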